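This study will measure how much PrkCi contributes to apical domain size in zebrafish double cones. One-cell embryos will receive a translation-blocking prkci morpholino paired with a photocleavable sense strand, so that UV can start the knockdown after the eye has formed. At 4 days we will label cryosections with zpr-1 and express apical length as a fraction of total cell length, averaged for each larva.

The apical fraction at 4 days depends heavily on when the morpholino is released. Photoreceptors begin differentiating at about 52 hours post fertilization (hpf), yet anecdotal evidence indicates that uncaging from roughly 42 hpf onward changes little or nothing. Uncaging at 30 hpf reduces the fraction by more than half. An exposure just before differentiation could therefore make PrkCi appear dispensable.

**Exposure.** We will irradiate at about 30 hpf for at least 20 minutes, since 10–15 minutes is not known to be enough.

**Comparison.** Injected, unirradiated siblings will be the reference, because the cage may leak over several days. We will accept the timing if apical domains shrink, layers remain intact and enough double cones remain to score.

**Cell loss.** We expect to lose about three quarters of the rods and will report cell counts beside lengths. We will not add a prkcz morpholino, since the combination removes nearly all rods.

**Negative results.** An unchanged fraction will be interpreted only after staining confirms loss of PrkCi.

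**Changes to the schedule.** If 30 hpf proves unsuitable, we will irradiate at 30 and 42 hpf, with and without pigment suppression, and stain 10 and 22 hours later alongside unirradiated controls. The reason late release fails is unsettled, so the staining will guide us.

- Slow depletion at both ages will support a long lead. We will then pilot 24, 30, 36 and 42 hpf and adopt the latest effective time, although the gain from doing so is unproven.
- Depletion after late release only in unpigmented embryos will prompt better light delivery.
- Rapid depletion with a phenotype only after early release will point to an earlier developmental role.

Unless these checks justify a change, the primary analysis will use larvae uncaged at 30 hpf.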